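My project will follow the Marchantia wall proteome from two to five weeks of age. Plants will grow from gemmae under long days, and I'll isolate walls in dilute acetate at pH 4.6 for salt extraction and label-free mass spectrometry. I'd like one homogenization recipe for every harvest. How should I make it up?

One recipe has to protect material whose chemistry changes along the series, at a pH where some protectants hardly function. If protection falls short, the most reactive samples suffer most, and preparation damage produces a trend of its own.

Marchantia phenolics roughly double over your interval. Older thalli can give near-black extracts with DTT alone, probably in part because acid weakens it. Since oxidized phenolics attach to proteins, you might report declines with age that really arose in the blender, and gel filtration would not clean those samples.

For every age, use 5 mM acetate, 0.4 M sucrose and 1% polyvinylpolypyrrolidone. Before any tissue is broken, freshly add protease inhibitors, 20 mM DTT and 10 mM TCEP, a reductant that tolerates acid, then return the pH to 4.6. Test the five-week plants first, aiming for light brown extracts and repeatable bands. Even with TCEP, expect only about a quarter as much protein per gram from them.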